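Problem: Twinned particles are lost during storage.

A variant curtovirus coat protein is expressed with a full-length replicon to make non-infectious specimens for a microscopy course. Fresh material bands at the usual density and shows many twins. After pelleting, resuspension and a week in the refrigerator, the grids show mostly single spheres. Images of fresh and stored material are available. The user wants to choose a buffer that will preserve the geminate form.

Likely cause: Coat protein expressed with full-length DNA can package it as two adjacent, complete shells, probably linked by the DNA. These doubles band like geminates, can form without a working geminate interface, and seem to separate easily. The fresh sample may therefore never have contained geminates, and ranking buffers by surviving twins could simply select for intact doubles.

Check: Start with the fresh images. Use wild-type protein, expressed and processed identically, to set the criteria, and then score without sample labels. A geminate (G) has a straight boundary across the whole particle width. A double (D) has two curved outlines and no such boundary. Count singles (I) too, and record unresolved particles separately. Calculate G/(G + D + I) before and after storage.

Remedy: If fresh wild type contains geminates and the fresh variant has none, the fault lies in assembly, so change the protein. If true geminates are present and then decline, screen buffers using their fraction as the readout. Evidence for the fragility of doubles is only qualitative, so check it by comparing gently and roughly handled aliquots.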